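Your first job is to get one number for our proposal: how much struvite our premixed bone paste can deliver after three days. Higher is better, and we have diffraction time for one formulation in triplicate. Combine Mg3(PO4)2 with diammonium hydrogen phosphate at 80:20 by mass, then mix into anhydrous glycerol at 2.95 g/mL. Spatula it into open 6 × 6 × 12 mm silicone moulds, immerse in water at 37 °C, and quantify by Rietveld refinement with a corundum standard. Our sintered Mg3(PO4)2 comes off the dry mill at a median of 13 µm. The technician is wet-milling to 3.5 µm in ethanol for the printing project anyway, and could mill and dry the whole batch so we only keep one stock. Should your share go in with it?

Going from 13 to 3.5 µm gives roughly 3.7 times the surface area, which would normally favour conversion. Very coarse grains would react so slowly that the ammonium salt escaped into the bath first. Very fine ones could set the exposed surface so quickly and tightly that water struggled to reach the interior. Your paste contains no water, and each struvite needs six molecules of it, so the question is whether dissolution or water entry holds you back.

At 80:20, 100 g of powder contains about 0.30 mol of magnesium phosphate and 0.30 mol of ammonium. In the usual reaction to struvite and newberyite, that ammonium runs out when half the magnesium phosphate has reacted. This means dissolving only the outer 1.3 µm or so of a 13 µm grain, so leftover cores need not cost you yield. Ammonium loss is the better argument for milling, but powders of about your present size typically set within minutes to tens of minutes in ammonium phosphate solution, whereas exchanging glycerol for water over several millimetres takes hours or longer. Water entry is therefore probably already the slower step, and you have three days for the grains to react.

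Finer powder would then offer limited gain while narrowing the pores that the growing crystals must leave open. It would also stiffen a paste that is already about 55% solids by volume, using typical densities, and drying could add agglomerates. The ethanol itself does not worry me once it has evaporated. A poorly mixed paste or an underreacted core is only a risk, but you have no second formulation with which to recognize it.

Keep your share out of the wet mill and use it at 13 µm. I am moderately confident that this is the better bet for three-day yield. Grind each entire bar with the corundum, so that the number represents both surface and core.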